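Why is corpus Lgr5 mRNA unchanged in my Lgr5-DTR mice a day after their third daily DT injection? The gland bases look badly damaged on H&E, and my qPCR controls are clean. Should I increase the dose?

I wouldn't increase the dose yet. The damage suggests DT is working, and more may only add toxicity. I would consider these explanations, in order:

1. The ablation worked, but surviving gland and isthmus cells have turned up Lgr5, probably because chief cell loss raises stromal R-spondin 3. On your schedule, this can leave total Lgr5 unchanged even when nearly all chief cells are gone. Results vary between labs, so check this in your own tissue.

2. The sample is hiding the loss. Corpus Lgr5 is low, so variable inclusion of antrum, a shifting reference gene or Ct values in the thirties can obscure a difference despite clean controls. Use a consistent piece of mid-corpus and two stable references, and check your existing cDNA for gastrin to detect antral contamination.

3. The damage is not the intended ablation. Compare with DT-treated wild-type littermates and reconfirm the genotypes. Similar damage in wild types would point to the DT dose or preparation, and call for less toxin or a new lot.

To confirm ablation, stain your existing blocks for the chief cell marker GIF, plus Ki67. Near-complete loss of basal GIF-positive cells, with controls retaining theirs, indicates success. Neighboring cells should show more Ki67, and Gif should be down in your cDNA. Lgr5 in situ hybridization can show whether survivors are expressing it, but persistent signal does not mean ablation failed. The same caution applies to anti-GFP staining if your allele is the DTR-EGFP version, and that signal can be weak.

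For the next cohort, take three or four mice per group about 24 hours after the first and third doses, add cleaved caspase-3 at the early time point, and count GIF-positive cells per gland. Avoid later harvests, as GIF starts returning by three days after the last dose. Only if chief cells persist with little early death would I try fresh DT, followed by a small dose comparison.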